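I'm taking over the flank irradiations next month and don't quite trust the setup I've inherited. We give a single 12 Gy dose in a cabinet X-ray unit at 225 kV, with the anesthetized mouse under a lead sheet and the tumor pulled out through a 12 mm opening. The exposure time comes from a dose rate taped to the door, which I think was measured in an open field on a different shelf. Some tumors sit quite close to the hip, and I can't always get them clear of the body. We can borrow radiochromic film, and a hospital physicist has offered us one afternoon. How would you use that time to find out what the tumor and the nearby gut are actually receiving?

I would spend the afternoon measuring absolute dose rate on your shelf, then mapping tumor and gut doses with film in a mouse phantom. The taped value could be well off, because distance changes output and a 12 mm opening removes much of the scatter.

Beforehand, ask the physicist to bring an ion chamber calibrated for kilovoltage beams, and check that the film covers 12 Gy (EBT-XD suits this well). Cut and label pieces, marking their orientation. Make a water-equivalent body about 25 mm thick with an 8 to 10 mm tumor, both split to accept film. A carcass with a tumor near the hip is even better.

Use the first hour to warm up the tube, confirm the filter and current, and measure half-value layer, open-field output following AAPM TG-61, and timer error. Next, expose calibration films in that same beam at about eight doses from 0 to 15 Gy, including several below 2 Gy. A hospital megavoltage calibration may not transfer accurately.

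Give most of the remaining time to the real setup. Put film above, midway through and below the tumor, and at the hip and gut, both near the aperture edge and deeper under the shield. Run three repeats each of a good position and your worst hip position. Expose separate gut films several times longer and scale back, since low doses read poorly. Test the lead too: around 3 mm should transmit well under 1%, but side scatter adds to that. Scan everything about 24 hours later in the same orientation.

Set your exposure time from the mid-tumor dose rate, aiming for agreement within about 5%. Shielded gut should receive only a few percent, but any beneath the opening gets most of the dose. If so, reposition the mouse in a jig so the beam passes tangentially, and implant future tumors farther from the hip. Finally, photograph the setup and keep a reference film for monthly checks.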